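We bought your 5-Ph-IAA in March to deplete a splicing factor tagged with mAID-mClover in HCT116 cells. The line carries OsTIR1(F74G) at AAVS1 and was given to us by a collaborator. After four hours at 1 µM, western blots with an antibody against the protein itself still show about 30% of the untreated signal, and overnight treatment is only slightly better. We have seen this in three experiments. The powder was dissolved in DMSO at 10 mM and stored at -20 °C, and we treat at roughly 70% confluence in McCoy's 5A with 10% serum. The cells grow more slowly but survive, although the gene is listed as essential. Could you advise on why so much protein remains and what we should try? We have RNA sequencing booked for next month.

The likeliest explanation is that some of the protein lacks the degron, through an untagged allele or an isoform that skips the tagged end. Your conditions are standard, and a stable 30% could explain the survival.

Please check the size of the remaining band beside parental HCT116 lysate, as the tag adds about 35 kDa, and measure mClover by flow cytometry before and after treatment.

- If the band is native size, genotype the locus, then tag the remaining allele or choose a fully tagged clone. An escaping isoform may require tagging the other end. An siRNA test will exclude antibody cross-reaction.
- If it is tagged size and some cells stay green, those cells have probably silenced OsTIR1. Reclone the line or thaw an early passage.
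- If it is tagged size and all cells dim partially, compare fresh 5-Ph-IAA at 1 and 5 µM. No improvement suggests low OsTIR1, a shielded tag or increased synthesis, since many splicing factors autoregulate. More OsTIR1 or a relocated tag would then be the next step.

We suggest starting single-cell cloning now, as it takes about three weeks. If retagging is needed, postpone the sequencing. Aim for at least 90% depletion, harvest at around six hours to favour direct effects, and include ligand-treated OsTIR1 parental cells as a control.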